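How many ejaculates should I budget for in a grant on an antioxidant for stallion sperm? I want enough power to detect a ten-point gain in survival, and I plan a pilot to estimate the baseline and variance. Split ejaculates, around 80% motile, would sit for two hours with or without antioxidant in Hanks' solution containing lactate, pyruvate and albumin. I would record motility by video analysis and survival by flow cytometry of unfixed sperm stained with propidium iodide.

Settle the survival measurement before calculating power. With vigorous stallion sperm in that medium, live propidium iodide staining gives values about 20–30 percentage points beneath total motility. Your pilot would suggest ample room for improvement, although a sample with 80% swimmers has at most 20% dead cells. Its variance would also describe a biased assay.

Compare the two readings on your first control. If survival is clearly lower, label the pilot samples with LIVE/DEAD fixable red, using 1 µL per million sperm in 1 mL of Dulbecco's phosphate-buffered saline with calcium and magnesium. After 30 minutes in the dark, fix in 2% paraformaldehyde and wash. Apply 1% Triton X for 10 minutes, wash, and resuspend in Accumax to separate the cells. Weakly stained sperm are the survivors. This cuts the shortfall to no more than a few points, which you should confirm on the control.

Then ask whether a ten-point gain is still plausible. Put a realistic gain and the standard deviation of the within-ejaculate differences into a paired power calculation, and budget from that.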